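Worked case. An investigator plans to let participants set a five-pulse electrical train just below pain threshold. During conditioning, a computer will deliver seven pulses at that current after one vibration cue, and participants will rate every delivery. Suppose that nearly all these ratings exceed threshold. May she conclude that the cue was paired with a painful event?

The intensity is chosen under personal control and then experienced without it. Such a change can increase pain, probably in part because control and anticipation blunt it. Indeed, a self-set subthreshold current can hurt on most test trials even when shortened to three pulses, and repeated self-calibration leaves the bias in place.

That misleads anyone who infers the later sensation from the earlier setting. This investigator, however, has ratings from the conditioning trials themselves, and asks only whether those trials hurt. Some of the pain may well come from losing control, but it is pain all the same.

The conclusion stands. She should report the proportion of seven-pulse trials rated above threshold, with their mean rating, as an ordinary manipulation check.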